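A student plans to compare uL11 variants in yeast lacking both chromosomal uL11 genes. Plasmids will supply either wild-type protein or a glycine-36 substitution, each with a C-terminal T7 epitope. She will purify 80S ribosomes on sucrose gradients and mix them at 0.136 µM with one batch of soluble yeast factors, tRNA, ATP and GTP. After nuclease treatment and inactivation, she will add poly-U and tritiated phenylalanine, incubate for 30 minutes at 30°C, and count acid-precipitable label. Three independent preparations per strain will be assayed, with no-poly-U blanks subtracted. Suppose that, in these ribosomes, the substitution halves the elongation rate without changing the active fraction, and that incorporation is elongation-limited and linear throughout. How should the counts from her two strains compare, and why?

Poly-U directs ribosomes to make polyphenylalanine without normal initiation, and the labelled chains precipitate in acid while free phenylalanine stays soluble. Nuclease treatment removes endogenous messages, and subtracting the no-poly-U blank removes the remaining background. When incorporation is linear and limited by elongation, net counts are proportional to the number of active ribosomes multiplied by their elongation rate and the incubation time.

Because uL11 lies where elongation factors bind, the T7 epitope could affect that rate. However, both strains carry the same tag and neither has any untagged uL11, so a general effect of the tag is shared. The twofold difference is also specified for these tagged ribosomes, so the tag cannot change the prediction.

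Ribosome concentration, active fraction, soluble factors and time are all matched, leaving only the rate to differ. The mutant should therefore give about half the blank-subtracted counts of the wild type, with some scatter among the three preparations. A similar number of ribosomes will be working, but each will add half as many phenylalanines in 30 minutes.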